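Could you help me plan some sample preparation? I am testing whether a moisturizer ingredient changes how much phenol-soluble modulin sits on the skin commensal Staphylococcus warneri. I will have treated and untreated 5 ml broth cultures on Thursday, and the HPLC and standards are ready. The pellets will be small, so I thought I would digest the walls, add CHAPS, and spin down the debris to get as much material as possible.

Digesting first is the usual way to get more protein, but in S. aureus it yields less phenol-soluble modulin than washing unbroken cells with CHAPS. Released lipids or proteins may trap the peptides, so a cleared lysate should not be read as a total. Keep your cells intact, vortex each pellet for 10 minutes in 300 µl of 6 M guanidine hydrochloride, spin, and prepare the supernatant for HPLC. The evidence is thin and comes from another species, so first divide a spare pellet and compare CHAPS extraction with and without digestion.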